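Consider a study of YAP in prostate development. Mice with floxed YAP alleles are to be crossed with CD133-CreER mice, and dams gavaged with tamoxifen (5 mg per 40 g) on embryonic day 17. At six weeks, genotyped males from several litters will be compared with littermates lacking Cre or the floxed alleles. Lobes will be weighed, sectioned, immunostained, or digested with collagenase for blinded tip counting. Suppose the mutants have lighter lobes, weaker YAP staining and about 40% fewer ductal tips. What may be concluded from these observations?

Tamoxifen-induced deletion is simplest to interpret in tissues that are indifferent to the inducer. The fetal prostate is not such a tissue, since it is budding around embryonic day 17 and is sensitive to oestrogen receptor ligands. Tamoxifen could therefore reduce growth and branching on its own. However, the control littermates received the same maternal dose, so this shifts the baseline for both groups and cannot readily explain a 40% difference between them. Controls carrying Cre without floxed alleles also cover Cre toxicity and the driver allele, provided they resemble the other controls.

Reading a conditional knockout as a local effect also assumes that deletion elsewhere is unimportant. CD133 is expressed in several organs, and the prostate depends on androgens, so lower testosterone could mimic a local requirement. Yet much of the branching occurs in the first two to three weeks, when circulating androgen is already low, and losing 40% of tips would probably require a marked deficiency. A single late fetal pulse in a mainly epithelial and progenitor lineage is not an obvious way to disable Leydig cells, whereas weaker YAP staining shows that the prostate itself was affected. An endocrine cause is thus the less likely explanation, and body, testis and seminal vesicle weights at dissection would cheaply reveal a disturbance of that size.

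Collagenase microdissection, for its part, was developed on rodent prostate lobes and suits this material. Tip number also shows a change in architecture that reduced weight alone, which could reflect less secretion, would not.

The observations support the conclusion that YAP in CD133-expressing cells and their descendants is needed for normal prostate growth and ductal branching, most likely through action within the gland. Because deletion is probably mosaic, the deficit may understate the full requirement. The results do not establish whether proliferation, survival or differentiation is responsible, or that the effect is specific to stem cells.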